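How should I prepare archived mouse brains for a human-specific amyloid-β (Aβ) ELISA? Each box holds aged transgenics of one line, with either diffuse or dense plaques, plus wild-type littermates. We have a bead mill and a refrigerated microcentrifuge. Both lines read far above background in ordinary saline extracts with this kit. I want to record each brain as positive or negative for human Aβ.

Best answer: Any extraction that leaves a pellet can recover different shares from differently packed samples. That causes trouble when the conclusion depends on relative amounts. With Aβ, loose plaques probably disperse into a 16,000 g supernatant while dense cores sediment, so the line with less peptide can appear richer.

That may happen in your tubes, but you only need a yes or no. Both lines clear your threshold comfortably, and no amount of dispersal can put human Aβ into a wild-type brain. Swapping the order of the positives changes none of your calls.

Use the routine preparation. Homogenise at 1:5 in Tris-buffered saline, spin for an hour at 16,000 g and 4 °C, and score each supernatant against the kit's usual cutoff.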